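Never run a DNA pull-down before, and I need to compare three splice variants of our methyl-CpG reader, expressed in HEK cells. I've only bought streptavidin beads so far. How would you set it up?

I'd test each variant in nuclear extract against matched methylated and unmethylated biotinylated DNA, then read out binding by western. Give all three the same tag so that detection is comparable, placing it away from likely DNA-binding regions.

1. Order a 40 to 60 bp duplex with several CpGs, ideally from a known target, with 5′ biotin-TEG on one strand. Get one version methylated on both strands and one unmethylated. You also need poly(dI-dC), protease inhibitors and a tag antibody.

2. Anneal at 10 µM with a slight excess of the unbiotinylated strand, heating to 95 °C for five minutes and cooling slowly.

3. Transfect one 10 cm dish per variant, plus empty vector. After 48 hours, extract nuclei with 420 mM NaCl, dilute to 150 mM and spin hard. Avoid Benzonase, which would destroy your bait.

4. Blot the extracts first, then equalise variant levels using empty-vector extract.

5. Bind 50 pmol DNA to about 20 µl bead slurry per reaction, subject to your beads' capacity, for 30 minutes in Tris buffer with 1 M NaCl. Wash into binding buffer: 20 mM HEPES pH 7.9, 150 mM NaCl, 10% glycerol, 0.1% NP-40, 1 mM DTT and protease inhibitors. Keep EDTA out if your reader uses zinc fingers.

6. Mix 100 to 200 µg extract with 5 µg poly(dI-dC) in 500 µl. Rotate with methylated, unmethylated or bare beads for two hours at 4 °C.

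7. Wash four times, changing tubes on the last wash, and boil in sample buffer. Blot alongside 5% input, and probe for endogenous MBD2 as a positive control.

Pilot with the variant most likely to bind. If both baits pull it down equally, increase competitor or wash at 250 to 300 mM salt. If neither does, reduce competitor and try 100 mM salt.

For the comparison, quantify bound relative to input across three independent transfections, using two extract amounts because saturation can hide differences. If a variant missing part of a DNA-binding region binds poorly, repeat the comparison with the tag at the other end, since the same tag may hinder one variant's remaining contacts while sparing the others.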